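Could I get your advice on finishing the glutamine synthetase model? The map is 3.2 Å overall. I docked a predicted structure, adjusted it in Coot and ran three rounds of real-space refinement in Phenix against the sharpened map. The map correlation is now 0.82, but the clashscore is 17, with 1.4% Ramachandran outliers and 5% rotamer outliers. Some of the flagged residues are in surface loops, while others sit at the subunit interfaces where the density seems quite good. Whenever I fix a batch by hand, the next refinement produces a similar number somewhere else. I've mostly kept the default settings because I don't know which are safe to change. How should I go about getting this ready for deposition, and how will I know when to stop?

Outliers that move around suggest refinement is pulling too hard on the map. Check for oversharpening, add hydrogens and relax the model once in ISOLDE. Fix one subunit and its interfaces, then regenerate the others by symmetry.

In Phenix, use NCS constraints and restrain to that rebuilt model. Run only global minimization and ADP refinement, since the local grid search can undo your rotamers. If clashes persist, try lower map weights, accepting a slightly lower correlation.

Inspect persistent interface outliers for peptide flips or register errors, keeping any that the density clearly supports. In weak loops, use common rotamers and omit untraceable residues.

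Aim for a clashscore below about 8, rotamer outliers below 1% and almost no Ramachandran outliers. Stop when those plateau and you can justify what the wwPDB validation report still flags.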